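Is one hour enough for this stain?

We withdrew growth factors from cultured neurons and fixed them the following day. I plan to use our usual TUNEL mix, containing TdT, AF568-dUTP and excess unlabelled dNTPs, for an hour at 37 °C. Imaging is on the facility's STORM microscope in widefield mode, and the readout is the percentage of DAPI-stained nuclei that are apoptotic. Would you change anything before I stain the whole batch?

Your usual hour is appropriate, and I would leave the mix alone.

The time to worry about that recipe is when each fluorescent spot has to represent an individual DNA break. Unlabelled nucleotides probably outrun the bulky dye-dUTP, leaving some ends extended but invisible, and these drop out of the tally. People doing that work use excess dye nucleotide and a reaction of about 12 hours.

You are classifying whole nuclei as apoptotic or not. An apoptotic nucleus contains so many DNA ends that labelling only some of them makes it clearly positive. An overnight reaction would cost you time and expensive nucleotide that this decision does not need.

Permeabilize as your protocol directs, label for one hour at 37 °C under humid, dark conditions, wash, and counterstain. Include a DNase-treated positive control, a coverslip without enzyme, and neurons that kept their growth factors. Use the controls to set one intensity threshold for all samples. For each independent culture, divide positive nuclei by total nuclei and multiply by 100.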